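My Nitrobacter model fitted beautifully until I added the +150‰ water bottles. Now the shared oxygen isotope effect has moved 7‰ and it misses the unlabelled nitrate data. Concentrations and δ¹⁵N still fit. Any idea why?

My best bet is that oxygen exchange between nitrite and water is missing from the model or fixed at the wrong rate. It barely shows in ordinary water, but at +150‰ the fit has to distort the shared isotope effect to absorb it. In order, I would check these:

1. Look for exchange by plotting nitrite δ¹⁸O against time in the labelled bottles and controls. If it climbs towards the water value, fit an exchange rate shared across treatments. An offset at time zero suggests exchange during storage instead.
2. Check that you entered measured water values, because inoculum and stocks dilute the label. An error here leaves nitrate off by about a third as much.
3. Make sure the model uses isotope ratios and fractionation factors. Simply adding deltas and epsilons introduces errors of a few per mil at this enrichment.
4. Confirm that your standards cover the heavy nitrate and that residual nitrite was removed before analysis.

For a quick diagnosis, regress final nitrate δ¹⁸O on measured water δ¹⁸O. A slope above one third suggests exchange, while a lower one points to water values or calibration.

Until it is resolved, keep the unlabelled fit as provisional, since exchange may bias it slightly too. Hold its parameters fixed and see whether exchange alone explains the heavy bottles. If exchange is fast, an exchange term may not remove all the bias, so fit the isotope effects separately for each water and share them only if they agree. Otherwise, use the heavy bottles mainly to constrain exchange and report the spread as model uncertainty.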